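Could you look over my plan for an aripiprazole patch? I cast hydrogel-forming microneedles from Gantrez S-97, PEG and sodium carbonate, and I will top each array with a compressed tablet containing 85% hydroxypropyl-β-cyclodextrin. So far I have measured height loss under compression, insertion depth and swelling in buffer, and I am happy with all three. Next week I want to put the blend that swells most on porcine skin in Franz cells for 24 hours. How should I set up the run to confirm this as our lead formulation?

Dry strength and buffer swelling describe a needle that has never met its reservoir. During wear, your tablet will soak the gel in concentrated cyclodextrin, and carbonate-containing Gantrez/PEG can then leave its tips in the skin by 24 hours, despite passing dry tests. Choose the hydrogel and tablet as a pair.

1. Make citric-acid-crosslinked PVA/PVP your starting candidate, because it tolerates such tablets better. Cast an aqueous blend containing, by weight, 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid. Dry it, then crosslink at 130 °C for three hours.
2. Count the needles on replicate arrays of both materials. Leave them in skin under your actual aripiprazole tablet for the full 24 hours.
3. Run matched cells with glucose replacing the cyclodextrin. Glucose resembles its subunits but forms no inclusion complexes, which helps separate an excipient effect from swelling or peeling damage.
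4. Before wiping anything, examine each removed array and its skin site under magnification. Material in the pores may be tips, so check it against truncated needles before calling it drug deposit.
5. For each replicate, report percentage tip loss as 100 × needles missing tips / needles originally present.
6. If tips go missing only with cyclodextrin, change the hydrogel. If the controls lose them too, investigate curing, swelling and handling.
7. Compare permeation only among pairs that come out whole.

Do not favor Gantrez just because it swells several times more, since extra swelling need not deliver more drug. Dropping the cyclodextrin is also a poor fix, as a drug this insoluble may then barely permeate.

The evidence for breakage is limited and qualitative, and its mechanism, extent and onset are not established. Your own counts will show how your pair behaves. Repeat them if you try less cyclodextrin, another cyclodextrin, a carbonate-free gel or shorter wear.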